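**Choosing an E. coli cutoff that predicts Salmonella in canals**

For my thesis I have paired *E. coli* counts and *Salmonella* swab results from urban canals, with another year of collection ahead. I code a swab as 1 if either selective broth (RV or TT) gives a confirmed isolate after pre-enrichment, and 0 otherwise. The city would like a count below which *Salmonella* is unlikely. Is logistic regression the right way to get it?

Logistic regression is reasonable, but your cutoff depends on the zeros, and some may be wrong. Surface-water *Salmonella* can grow in the pre-enrichment and then be lost in both Rappaport-Vassiliadis (RV) and tetrathionate (TT). Allow for something like one positive in seven going missing, with worse stretches in some seasons. Your model would then make the water below the cutoff look safer than it is.

For the coming year, include a route that skips the broths, working at BSL-2:

1. Start each swab in 100 mL buffered peptone water plus 40 mg/L novobiocin, shaken at 42°C for 20–24 hours.
2. **Streak that culture directly onto XLT-4.** Transfer day is best. Failing that, keep it refrigerated until you have read the broth plates.
3. Seed 10 mL TT with 1 mL and 10 mL RV with 0.1 mL. Grow both for 20–24 hours at 37°C, or keep RV near 42°C if you follow standard methods.
4. Optionally, seed modified semisolid RV with 0.1 mL and grow it for 20–24 hours at 37°C.
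5. Plate the broths and any spreading growth separately on XLT-4. Check every plate after 24 and 48 hours at 37°C.
6. Pick up to three likely colonies, purify them, and confirm by agglutination or PCR.
7. Code 1 for confirmation by any route, and 0 only if all of them fail. Samples positive only in pre-enrichment often fail amplicon serotyping, but they remain a 1, with serovar missing.

Use identical routes all year and record them separately. Each month, divide the positives that escaped both broths by total positives. Fit the cutoff to the new all-route outcome, then refit with broth results alone to see how far it moves. Do not pool in your old zeros, which had fewer chances to be positive.

That check matters because the supporting evidence covers few sites. Warmer RV may change the gain, as may plain pre-enrichment at 37°C, which could let competitors crowd the direct plate.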